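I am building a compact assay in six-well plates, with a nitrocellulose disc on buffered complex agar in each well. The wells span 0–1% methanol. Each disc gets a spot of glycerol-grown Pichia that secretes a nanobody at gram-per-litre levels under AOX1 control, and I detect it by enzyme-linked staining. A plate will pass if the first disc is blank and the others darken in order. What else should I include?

Make an empty-vector spot on every disc your required blank. Your nanobody strain may stain maximally even at zero, probably because low uninduced secretion accumulates until detection saturates, so your rule could reject working plates. For the graded check, add a weak secretor and place several wells around 0.05–0.2%. Move the zero well to a separately incubated plate, since wells share vapor. Wash off the cells and develop discs equally for each antigen. Little evidence exists on methanol-free staining, so pilot this before fixing your acceptance criteria.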